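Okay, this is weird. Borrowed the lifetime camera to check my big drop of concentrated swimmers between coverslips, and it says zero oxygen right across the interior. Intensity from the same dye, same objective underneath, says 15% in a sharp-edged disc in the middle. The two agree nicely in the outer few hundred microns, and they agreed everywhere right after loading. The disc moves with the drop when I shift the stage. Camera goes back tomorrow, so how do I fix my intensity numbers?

Trust the lifetime: mask the disc, label it anoxic and convert intensity only in the motile ring outside it. Most likely the cells in the middle ran out of oxygen, stopped swimming and settled on the bottom coverslip, where they scatter light on its way in and out. Your intensity calibration reads that dimming as oxygen. Motility can fail abruptly, which would explain the sharp edge. Less likely is that cells have migrated towards the rim, changing the scattering or carrying bound dye with them.

To tell which, look across the disc edge in transmitted light, focusing from bottom to top. A carpet of motionless cells means settling, while a thinned centre inside a dense ring means migration. If it's settling, flipping the sandwich should briefly weaken the disc.

Today, record paired lifetime, intensity and transmitted images on two or three fresh drops, from loading through your usual duration. Add dark frames and air and zero standards at the same temperature. Background-subtracted intensity divided by lifetime gives you a map of everything that changes brightness other than quenching. Normalise that map to the rim where the methods agree, divide your intensity image by it, and apply your usual calibration.

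That map only holds for that drop at that time, and well-mixed density standards won't reliably replace it because they have no settled layer. For older and future data, keep the outer profile, mask the disc and report it as inferred anoxic under the conditions you've checked. Outline it from transmitted light in every frame, since it can shrink or vanish as oxygen returns, and check that oxygen falls to about zero at its edge. Don't use the disc as your zero reference, because that would distort the good rim values. Use the anoxic ring just outside it if lifetime shows there is one, or a frame after the oxygen has gone but before the disc forms.

To reduce the artefact itself, try a thinner spacer so there are fewer cells to settle, or add an oxygen-insensitive reference dye with similar wavelengths and take the ratio. Test whichever you can while you still have the camera, and export the lifetime files before its software leaves too.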